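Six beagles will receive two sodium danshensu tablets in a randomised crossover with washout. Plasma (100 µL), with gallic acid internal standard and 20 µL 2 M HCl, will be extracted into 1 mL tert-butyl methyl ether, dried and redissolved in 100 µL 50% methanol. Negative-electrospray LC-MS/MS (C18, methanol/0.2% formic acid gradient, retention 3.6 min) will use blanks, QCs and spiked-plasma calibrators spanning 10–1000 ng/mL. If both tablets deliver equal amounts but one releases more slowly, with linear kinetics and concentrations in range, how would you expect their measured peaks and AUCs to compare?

Danshensu is a very polar acid, so ether is unlikely to extract all of it, and gallic acid will not track its recovery or ionisation as closely as an isotopically labelled standard would. That could distort the comparison if the losses differed between tablets or between samples and calibrators. Here, however, the HCl converts both acids largely to their neutral, extractable forms, and the spiked-plasma calibrators undergo the same extraction, so a consistent fractional loss is built into the curve. The QCs will reveal poor precision or accuracy, and each dog supplies the plasma for both tablets. The method is suitable for this comparison.

The slower tablet should give a lower, later peak and a broader profile, with higher concentrations at late times. With linear kinetics, total AUC equals the amount reaching the circulation divided by clearance, neither of which differs here. The two AUCs, taken through the terminal phase and extrapolated to infinity, should therefore agree within ordinary within-dog variation, giving a relative bioavailability near 100%.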